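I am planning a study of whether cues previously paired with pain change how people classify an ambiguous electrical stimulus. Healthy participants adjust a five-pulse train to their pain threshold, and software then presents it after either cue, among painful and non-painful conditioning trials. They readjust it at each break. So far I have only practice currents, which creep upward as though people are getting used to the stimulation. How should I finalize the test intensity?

Lower it, because self-chosen thresholds can become clearly painful during testing. Calibrate to −5 or below on a −50 to +50 scale centered on pain threshold, and test with three pulses at most. Even then, around three quarters may hurt.

Rehearse the full unpredictable sequence, seeking roughly 50% painful across cues. Should it run high, two pulses or −10 are untested options, so rehearse again and verify that painful trials still hurt.

Readjustment leaves this bias in place. Record ratings by block, since they can climb even while your currents suggest habituation.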